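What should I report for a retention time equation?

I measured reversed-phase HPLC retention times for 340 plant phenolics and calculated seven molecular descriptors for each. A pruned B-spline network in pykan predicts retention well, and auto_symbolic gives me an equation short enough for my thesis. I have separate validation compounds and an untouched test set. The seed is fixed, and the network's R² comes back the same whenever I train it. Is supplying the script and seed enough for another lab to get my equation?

Repeat the identical run, including symbolic conversion, several times with the same seed, and score every equation against its network. Conversion picks an elementary function for each edge and fits constants, which appears to magnify floating-point differences. A network can reproduce to six decimals while its equations range from excellent to useless, so your script and seed may never return your formula.

Here is the full procedure.

1. Immediately before each conversion, pass all calibration compounds through the pruned network. Pykan uses the latest cached activations, which may come from one mini-batch. After converting, refit the constants jointly for about 200 steps without the sparsity penalty. This can help, but failures remain possible.

2. Run about ten seeds. For at least three, including the worst and your thesis candidate, do about six identical runs, some within one process and some in fresh ones. Confirm that the network reproduces, so any remaining spread belongs to conversion. Save each equation at once.

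3. On the validation compounds, record network accuracy, printed-equation accuracy, term count and fidelity. Fidelity is 1 − Σ(e − n)²/Σ(n − mean(n))², with e the equation's retention times and n the network's.

4. Reject anything below roughly 0.5 and count it as a failure. That cutoff has little evidence behind it and only catches disasters, so check accuracy too. Your own repeats will show how often conversion fails on chromatographic data.

5. Choose before opening the test set. Print the coefficients, seed and test score, with the median, range and failure count given separately within and between seeds.

Since the equation is your product, also train with Chebyshev, power or Gaussian radial edges, which need no conversion but may give longer formulas. Cross-validate the basis, seed before initialising weights, and scale descriptors to [−1, 1] by training ranges, clipping and flagging anything outside.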